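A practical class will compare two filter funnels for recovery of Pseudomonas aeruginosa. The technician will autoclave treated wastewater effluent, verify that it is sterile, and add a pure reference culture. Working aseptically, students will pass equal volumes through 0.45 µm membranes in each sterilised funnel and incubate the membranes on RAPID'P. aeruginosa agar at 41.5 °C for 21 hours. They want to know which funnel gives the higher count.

Most people would simply count the colonies on each membrane and compare the averages, and here that is correct.

**1. When does a direct count on this agar mislead?**

It misleads when treated effluent still contains its living, mixed community. At 41.5 °C, roughly a quarter of the blue, green or brown membrane colonies from such water fail to grow after restreaking on the same agar. Almost all of these belong to other species, so analysts retain only colonies that regrow.

**2. Does the class need that second plating?**

No. The effluent will be sterile before a single known strain is added. Whatever allows other organisms to grow on membranes, none will be alive in this sample to do so. Restreaking would add a day and have no false positives to remove.

**3. How should the students obtain their answer?**

They should count every colony, whatever its shade, on membranes with well-separated growth. Each concentration per 100 mL is 100 × colonies ÷ millilitres filtered. They should then compare the funnels using the mean and spread of these direct counts.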